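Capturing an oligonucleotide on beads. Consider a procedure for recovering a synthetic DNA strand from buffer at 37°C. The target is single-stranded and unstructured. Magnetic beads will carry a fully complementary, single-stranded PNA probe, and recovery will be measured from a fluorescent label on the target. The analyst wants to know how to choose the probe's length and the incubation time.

Ordinary hybridization design applies. Extra care over length is needed when DNA must displace a strand from a PNA–DNA duplex at 37°C, where the rate can keep rising through ten toehold bases instead of levelling off near six. Here both partners are single-stranded, so nothing is displaced and there is no toehold to size. Choose a specific, soluble probe with little self-complementarity and a PNA–DNA melting temperature comfortably above 37°C. Check recovery over a short time course, then capture with excess probe for the time at which recovery levels off.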